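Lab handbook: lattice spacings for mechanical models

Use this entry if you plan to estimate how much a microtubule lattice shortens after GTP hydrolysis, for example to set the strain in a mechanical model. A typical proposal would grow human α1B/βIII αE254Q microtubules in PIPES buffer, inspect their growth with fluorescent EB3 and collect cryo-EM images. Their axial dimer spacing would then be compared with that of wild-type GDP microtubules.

The GTP side of this comparison rests entirely on αE254Q, which assembles abnormally. It elongates about half again as fast as wild type, nucleates nearly three times as fast and grows more curved with EB3. Its expansion over the GDP lattice is perhaps only half that of a normally assembling mimic, although sample preparation and the GDP baseline could affect that ratio.

1. Use 20% αE254Q with 80% αE254N. For seeded growth, combine 2 µM Q, 8 µM N and 1 mM GTP. This is the most important step, because it essentially restores wild-type growth, nucleation and straightness.

2. Leave EB3 out of the cryo-EM samples. Decoration gives both pure Q and the mixture a negative twist and conceals their difference in dimer rise. Inspect binding in a separate sample with 40 nM fluorescent EB3.

3. Since the grid samples grow without EB3, compare their seeded growth with wild type under those conditions, at 10 µM total tubulin. Keep the ratio if they match. Otherwise, first try less Q for fast or curved growth, or more for slow growth or segmented binding. Confirm the chosen ratio on nucleation and protofilament number, which you did not tune.

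4. Prepare the wild-type GDP reference as similarly as possible, with the same pixel calibration. The difference you are measuring is small, so a slight baseline shift matters.

5. Select the 13-protofilament microtubules, which form the majority in the mixture, so that you compare like with like. Our route to the dimer rise is to reconstruct each sample without imposing symmetry.

6. Calculate expansion as (mixture rise − GDP rise)/GDP rise. Expect about 2%.

7. Record the result as the geometry of a cap mimic, because normal assembly does not establish native structure. Enter the mixture and GDP spacings in the model as the lengths before and after hydrolysis.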